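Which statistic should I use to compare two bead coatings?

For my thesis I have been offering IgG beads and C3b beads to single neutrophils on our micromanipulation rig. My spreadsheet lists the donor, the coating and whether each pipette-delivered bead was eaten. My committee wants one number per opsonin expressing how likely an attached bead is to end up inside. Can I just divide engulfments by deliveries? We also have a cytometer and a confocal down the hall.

That quotient describes beads presented by pipette, and it can badly flatter a weak opsonin. A held neutrophil readily eats either kind of bead. When cells meet beads in a shaken tube, most attached IgG beads go in, but many C3b beads remain on the surface. Your rig can therefore miss the ranking entirely. Use it for pull-in speed and tension, and get your number from the fluorescence that cells shield from an external quencher.

1. Covalently tag beads with an Atto647 oligonucleotide. Add the opsonins at equal densities, and keep an unopsonized control. FITC, which escapes this quenching, can report total association.
2. Shake roughly ten beads per neutrophil at 37°C without serum, initially for 10–25 minutes. Titrate the coating, since saturated uptake conceals differences.
3. Move the tubes to ice and divide each in two. Add buffer to one part and the complementary BlackBerry Quencher oligonucleotide, at 1 µM final, to the other. Wait ten minutes on ice and fix both.
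4. Run cells and free beads together on the cytometer, with separate gates. Divide quenched by unquenched free-bead fluorescence to get r, which should be almost zero.
5. Subtract background from the mean Atto647 signal of all neutrophils to get Q (quenched) and U (unquenched).
6. Report (Q/U − r)/(1 − r), comparing coatings within donors. This is the internalized fraction, provided ingestion does not alter the dye's brightness.

Do not substitute the percentage of glowing cells. A cell with one bead inside and five outside still glows after quenching.

Verify bead positions on your confocal. For independent support, settle cells for 30 minutes on coverslips with matched coatings and count adhesion and spreading separately, including cells that never spread.

Why the pipette encourages uptake is unsettled. Firmer, longer contact or handling may contribute. If you compare the two assays yourself, match bead size, temperature, antibody source and cell isolation.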